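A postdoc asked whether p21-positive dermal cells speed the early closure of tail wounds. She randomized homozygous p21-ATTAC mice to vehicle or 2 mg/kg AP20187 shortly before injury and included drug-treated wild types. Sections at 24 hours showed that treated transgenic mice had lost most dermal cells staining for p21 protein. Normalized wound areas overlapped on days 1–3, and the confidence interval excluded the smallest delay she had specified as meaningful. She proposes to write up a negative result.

Her reading is sound, and she should write it up.

Overlapping curves are suspect when the cells may never have died. That is a particular risk in heterozygotes given one 2 mg/kg dose, probably because a lone transgene copy yields insufficient caspase. The remedy then is to repeat the regimen in homozygotes and measure depletion. Her animals already have two copies, and her sections show that the target cells were removed.

Nor did she miss the early window. Injured skin can make p21 from stored transcripts in about 90 minutes, so treatment begun on day 3 may come too late. Her injection and measurements covered the relevant period.

She should present the curves, the estimated difference with its interval, and the dermal counts. The conclusion is that this degree of dermal depletion caused no meaningful early delay in these tail wounds. It does not extend to keratinocytes or chronic wounds. Outcomes are not uniform across laboratories, so when comparing her work with others, she should check their genotype, timing and measured depletion.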